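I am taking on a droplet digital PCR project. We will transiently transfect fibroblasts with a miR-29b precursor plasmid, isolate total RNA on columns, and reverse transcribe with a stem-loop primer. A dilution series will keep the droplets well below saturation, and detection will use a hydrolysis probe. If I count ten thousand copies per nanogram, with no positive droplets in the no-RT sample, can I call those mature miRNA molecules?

Overloaded droplets would be most people's first thought, but the dilution series deals with that.

What bothers me is that precise counting says nothing about where each counted molecule came from. If two sources feed the same conversion step, their products can be counted together. Withholding the conversion removes both, so that test cannot separate them.

My two sources would be miRNA and plasmid that has come through the column. The count would err upwards, and I could publish an absolute abundance that the cells never reached. The evidence I know is from ordinary qPCR with a few assays, so for droplets this is a suspicion, though the reverse transcription is the same.

I couldn't make the claim yet. DNA encoding the precursor can give signal in a stem-loop probe assay, and mostly does so only when reverse transcribed, probably because the enzyme copies it. Empty no-RT droplets leave that open.

I'll treat the RNA with DNase I, 4 units to 5 µg, for an hour at 37°C, and stop it with 10 minutes at 75°C. Then I'll count treated and mock-treated aliquots against a reference RNA. A mock-to-treated ratio near one would suggest little interference, while a higher one would mean that the undigested count includes DNA.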